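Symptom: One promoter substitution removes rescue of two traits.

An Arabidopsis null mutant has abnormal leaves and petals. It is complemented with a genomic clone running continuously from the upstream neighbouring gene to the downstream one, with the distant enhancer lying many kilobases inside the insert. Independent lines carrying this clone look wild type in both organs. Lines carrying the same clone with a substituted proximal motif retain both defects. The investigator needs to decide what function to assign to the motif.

Likely cause: The motif is needed for both traits in this transgene.

Reasoning: Simultaneous loss of several functions can be misleading when the construct uses a closely cropped enhancer. Such a fragment may provide barely enough activity, exaggerating dependence on a proximal motif, and the remedy is to retest with more flanking DNA. Here the enhancer already sits within uninterrupted native sequence, at its normal distance from the promoter, and the parent clone fully rescues both organs. There are no missing flanks to restore.

Action: Accept the straightforward reading and complete the routine checks. Sequence the altered clone to exclude a second mutation or rearrangement. Confirm that the plants are homozygous null and carry a complete insert. Score leaves and petals separately across independent lines, growing the unaltered clone's lines, the null and the wild type alongside them. Measure the transcript in both developing organs to connect the defects to expression.

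Reporting: State that the motif is required for the genomic clone to rescue both traits. Reserve claims about absolute necessity until the endogenous motif has been edited.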